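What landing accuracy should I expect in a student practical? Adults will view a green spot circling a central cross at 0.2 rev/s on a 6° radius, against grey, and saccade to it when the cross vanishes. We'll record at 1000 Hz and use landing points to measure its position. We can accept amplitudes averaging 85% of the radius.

Best answer: You're measuring position through a movement, and movements can become inaccurate while the target is still easy to follow. With revolving spots, saccades land well inside the orbit at rates far below the attentional limit of about 2 rev/s. Nobody knows why, but a large shortfall needs a fast target, and linear speed seems to be what counts.

Yours moves at 2π × 6 × 0.2, or about 7.5°/s. Expect amplitudes near 90% of the radius, roughly 5.5°, compared with 95% for a stationary spot. Your tolerance allows about 20°/s, which means 0.53 rev/s on this orbit and half that on one twice as large. You're comfortably under it, so run the practical as planned.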